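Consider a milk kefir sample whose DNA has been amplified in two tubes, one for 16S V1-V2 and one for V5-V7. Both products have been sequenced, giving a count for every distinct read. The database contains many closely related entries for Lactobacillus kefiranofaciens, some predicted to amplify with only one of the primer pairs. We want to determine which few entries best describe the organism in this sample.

Suppose the true reference A amplifies in both regions. A joint mixture model predicts equal contributions, (a, a). Biased PCR instead delivers (a + d, a). A relative B, matching A but amplifying only in the first region, can supply (d, 0). Adding B improves the fit, although intersecting lists would exclude it. Read errors similarly admit neighbors.

Hence combining can increase ambiguity, and we must also fit each region separately. Per run, divide all the species' group frequencies evenly among members, normalize to p, and evaluate exp(−Σ p ln p). The smallest value identifies our provisional list.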